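A hasty reader would credit gut bacteria with all the extra acid in a culture fed digested food, compared with one fed water. But acids can arrive with the digest, even after dialysis, for unknown reasons. Only a starting measurement from each culture separates what was made from what was added.

Rehydration scores mislead similarly. Fluid drunk minus urine passed is called retained water, although it includes water lost in stool. A concentrated milk drink that is poorly absorbed therefore gets undeserved credit. In each case an unwanted contribution differs between groups, so comparison fails to cancel it.

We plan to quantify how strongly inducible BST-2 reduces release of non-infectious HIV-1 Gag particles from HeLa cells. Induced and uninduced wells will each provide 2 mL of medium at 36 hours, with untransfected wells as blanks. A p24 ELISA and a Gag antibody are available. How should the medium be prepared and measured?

The ELISA counts free capsid along with particles, much as the drink score counts stool water. Untransfected medium, like the water control, lacks the extra material. Because tethering probably spares free antigen, induced wells may appear to release far more particles than they do. A starting sample won't help here, since both forms accumulate together, so they must be separated.

Most p24 from restricted cells may fail to pellet, turning a particle effect of roughly 20–40-fold into an apparent 5–8-fold. Findings vary among laboratories, so establish what happens in this line.

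1. Clear the medium at low speed and reserve an aliquot.
2. Spin equal volumes at 23,000 g for three hours.
3. Assay input, pellet and supernatant, checking that the amounts balance.
4. Divide pellet by input for each condition. Unless these fractions are similar, treat the unfractionated ratio as a probable lower bound.
5. Report the pellet ratio, corrected for cellular Gag, and confirm it by immunoblotting serial dilutions.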